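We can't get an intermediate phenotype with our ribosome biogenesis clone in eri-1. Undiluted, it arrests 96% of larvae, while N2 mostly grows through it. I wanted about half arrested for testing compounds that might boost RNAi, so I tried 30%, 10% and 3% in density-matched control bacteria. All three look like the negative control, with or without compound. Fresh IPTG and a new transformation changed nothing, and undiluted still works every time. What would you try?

I'd test between 30% and 100%, mostly above 50%. Larval arrest can have a sharp threshold, with worms growing normally until ribosome production becomes limiting. Since N2 mostly grows through this clone, eri-1 may only just cross that threshold, so even a twofold dilution could skip the whole transition. Since undiluted always works, your clone and induction are fine.

Run 100, 90, 80, 70, 60 and 50% plus control, with three plates per dose and 50 to 100 synchronized L1s each, going lower only if arrest is still high at 50%. Mix density-matched cultures just before seeding, keep lawn age constant, and hold at 20°C or your usual lower temperature. Score the fraction reaching L4 when the controls have just got there, and photograph the plates, since body length picks up delays that an arrest count misses. Repeat the best two or three mixtures on another day with your compound solvent included.

You don't need half arrested to detect a boost. Take the strongest mixture that gives roughly 5 to 20% arrest, which keeps the worms near threshold with plenty of room for an increase.

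If even 90% looks normal, the curve may just be very steep, but check the diluent. It may be outgrowing your clone on the plate or, if it makes dsRNA, competing for the RNAi machinery. To check for overgrowth, wash off a lawn, plate for single colonies and PCR about twenty. If the ratio has shifted, induce the cultures separately in liquid with 1 mM IPTG for three to four hours, then concentrate, mix and use them as soon as the lawns dry. If your control carries an insert such as gfp, switch to empty vector.

Should the baseline wander too much between days, keep the bacteria undiluted and titrate IPTG from about 1 µM to 1 mM. Undiluted bacteria on N2 are also worth trying now, as that already gives a weak response and could reveal compounds acting through the ERI pathway, which eri-1 would mask.

Don't write off the compounds yet, since a modest boost could be invisible so far below threshold. Retest at your chosen mixture and the next stronger one, alongside solvent controls on the same batch of plates, with each compound also on control bacteria to catch plain toxicity.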